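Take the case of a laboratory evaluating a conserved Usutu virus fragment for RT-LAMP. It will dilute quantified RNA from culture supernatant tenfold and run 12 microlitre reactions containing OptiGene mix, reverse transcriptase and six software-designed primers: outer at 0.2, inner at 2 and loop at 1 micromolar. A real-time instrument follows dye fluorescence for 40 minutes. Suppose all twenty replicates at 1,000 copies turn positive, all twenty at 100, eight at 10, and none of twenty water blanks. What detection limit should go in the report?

I picture one viral RNA molecule on its way to the reaction. During dilution and the wait before pipetting, it could stick to plastic or meet an RNase. With ordinary cold handling, that loss should be modest, and it would make the assay look less sensitive, so it cannot undermine the successes at 100 copies. At a mean of ten copies, virtually every tube should receive some RNA, so empty tubes cannot explain twelve failures. More likely, once warmed, each molecule has only a small chance of being reverse transcribed and converted into the looped structure that sustains amplification.

Meanwhile, it is surrounded by a vast excess of primers, and I wonder whether these could amplify one another and light up the dye without it. To change the limit, that would have to happen often enough to rescue failed reactions at 100 copies. Yet the same primers spent the same 40 minutes in twenty blanks without a signal, and positivity falls as the RNA is diluted. A rare artefact remains possible, but it is an unlikely explanation for twenty positives out of twenty.

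I would report a detection limit of 100 RNA copies per 12 microlitre reaction within 40 minutes, defined as the lowest tested level detected in at least 95% of replicates. Alongside it, I would give the counts of 20/20 at 100 copies, 8/20 at 10 copies and 0/20 blanks. The true 95% point probably lies between 10 and 100 copies and would need intermediate dilutions to locate. The figure applies to culture-derived RNA, with the copy numbers taken as per reaction.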